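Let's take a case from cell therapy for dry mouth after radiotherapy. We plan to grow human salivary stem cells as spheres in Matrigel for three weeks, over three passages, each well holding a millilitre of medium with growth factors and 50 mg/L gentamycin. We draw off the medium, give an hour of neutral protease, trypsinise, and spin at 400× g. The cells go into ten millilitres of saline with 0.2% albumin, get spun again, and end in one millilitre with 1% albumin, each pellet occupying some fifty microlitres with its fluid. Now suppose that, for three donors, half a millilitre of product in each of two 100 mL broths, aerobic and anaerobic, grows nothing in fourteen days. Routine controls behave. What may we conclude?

A negative broth is informative only if organisms could have grown in it, so the first question is how much gentamycin survives the washes. Suppose, pessimistically, that the first 50 µL pellet still holds undiluted medium at 50 mg/L. Ten millilitres of saline reduces that to about 0.25 mg/L, and resuspending the second pellet in one millilitre gives about 0.0125 mg/L. The whole product then contains roughly 12.5 ng, a negligible dose for a patient. Half a millilitre in 100 mL of broth gives about 0.00006 mg/L, over a thousand times below the roughly 0.1 to 1 mg/L that inhibits sensitive bacteria. Removing the medium and adding the enzymes lowers it further.

Drug held in cells or residual Matrigel could escape this dilution. However, even if the entire pellet retained 50 mg/L through the wash and released it all later, each broth would reach only about 0.0125 mg/L. That generous case still falls short of inhibition.

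Three weeks in antibiotic could also have held a contaminant at low numbers, which a small sample might miss. Here the two inocula together amount to the full millilitre prepared, and surviving organisms have fourteen days to recover in effectively antibiotic-free broth. There is little room for an ordinary culturable contaminant to hide.

The results can therefore be read as valid negatives: no bacteria or fungi able to grow under these conditions were detected in the three preparations, and gentamycin carryover is not a credible explanation. With the usual growth-promotion and product suitability controls satisfactory, they pass this sterility test and support the process's ability to deliver a clean product. Mycoplasma and endotoxin remain separate tests, and later batches need their own results.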